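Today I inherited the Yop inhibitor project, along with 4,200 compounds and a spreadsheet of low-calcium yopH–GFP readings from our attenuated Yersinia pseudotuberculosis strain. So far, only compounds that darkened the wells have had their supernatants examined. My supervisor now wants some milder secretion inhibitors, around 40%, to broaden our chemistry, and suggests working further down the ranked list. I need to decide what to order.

I need to retest all 4,200 compounds for secretion itself, including those with perfectly ordinary GFP. The ranking depends on feedback from export to transcription, which may not start until about 70% of secretion is lost. Mild inhibitors could be scattered anywhere in that spreadsheet, so going further down it is unlikely to enrich for them.

The support for that number is slim, and I can't say how many we missed. Before committing plates, I'll titrate a partial inhibitor and see whether GFP follows the gel bands.

Assuming it doesn't, I need nitrocefin and a YopM–β-lactamase strain. Cultures started at 26 °C in low calcium will get about 50 µM compound in 25 µl for two hours at 37 °C. I'll mix 10 µl each of cleared supernatant and 500 µg/ml nitrocefin and take the 490 nm absorbance at 30 minutes. Using a secretion-null control and accounting for density, I'll calculate 1 − (A_compound − A_null)/(A_vehicle − A_null). Repeatable values from about 0.3 upward, noise permitting, go on to toxicity checks, an enzyme counterscreen and gels.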